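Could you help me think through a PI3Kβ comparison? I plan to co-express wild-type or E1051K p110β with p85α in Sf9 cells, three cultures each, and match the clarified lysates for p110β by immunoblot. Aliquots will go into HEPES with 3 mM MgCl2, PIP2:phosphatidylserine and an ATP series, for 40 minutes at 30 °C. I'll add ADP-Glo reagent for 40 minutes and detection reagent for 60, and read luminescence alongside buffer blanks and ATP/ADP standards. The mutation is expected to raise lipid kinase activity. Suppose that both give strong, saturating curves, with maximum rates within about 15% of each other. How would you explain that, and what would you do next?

The obvious reading is that E1051K barely changes maximum catalytic rate, perhaps acting on membrane binding instead.

However, ADP-Glo counts ADP from any source, and these are crude lysates. They contain chaperones, motor proteins, other ATPases and kinases, whose combined turnover is likely to swamp that of p110β. This background also saturates with ATP and would be similar in both preparations. If PI3Kβ supplied, for illustration, 5% of the signal, tripling its activity would add only 10%. Neither buffer blanks nor matching by immunoblot would reveal this.

Run lysate from cells infected with a control or kinase-dead virus, and test your samples without lipid and with the p110β inhibitor TGX-221. I expect most of the signal to persist. Then affinity-purify both complexes and compare lipid-dependent, inhibitor-sensitive initial rates, or measure PIP3 directly.

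The matching curves most likely reflect shared Sf9 ATPase activity, so they leave the mutation's effect unanswered.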